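Two groups of rats that enter a reward port prematurely at similar rates might be declared equally impulsive. Yet one may start and cancel many more responses, which go unrecorded because the score requires a completed trip.

Similarly, a weak carbon monoxide binding signal suggests that a tube holds little of the enzyme CYP11B1. But only chemically reduced molecules bind the gas, and the usual reagent leaves some unreduced. Both methods count just the subset that clears an additional hurdle.

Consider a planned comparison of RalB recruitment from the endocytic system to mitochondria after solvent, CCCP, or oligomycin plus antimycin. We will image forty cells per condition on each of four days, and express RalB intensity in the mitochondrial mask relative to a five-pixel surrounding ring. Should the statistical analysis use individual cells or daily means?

Daily means are the independent units, but they inherit the score's own hurdle, which is lying within the mask. Vesicles that stop nearby are the cancelled responses and the unreduced enzyme. Unlike those, they also count against the result by raising the denominator. A sound statistical test could then certify an apparent loss of RalB where there was a gain.

Ral tends to form rings after oligomycin plus antimycin, but adjacent puncta after CCCP, so examine intensity profiles under every treatment. If any are offset, calculate proximity for all three. Filter and threshold the channels, then count mitochondrial pixels (m), RalB pixels (p) and their union (u) in a sliding window whose size was fixed on separate pilot images. Score each window containing both as min(m/p, p/m) × (m + p)/(2u), average the scores, and compare the daily means of this index.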